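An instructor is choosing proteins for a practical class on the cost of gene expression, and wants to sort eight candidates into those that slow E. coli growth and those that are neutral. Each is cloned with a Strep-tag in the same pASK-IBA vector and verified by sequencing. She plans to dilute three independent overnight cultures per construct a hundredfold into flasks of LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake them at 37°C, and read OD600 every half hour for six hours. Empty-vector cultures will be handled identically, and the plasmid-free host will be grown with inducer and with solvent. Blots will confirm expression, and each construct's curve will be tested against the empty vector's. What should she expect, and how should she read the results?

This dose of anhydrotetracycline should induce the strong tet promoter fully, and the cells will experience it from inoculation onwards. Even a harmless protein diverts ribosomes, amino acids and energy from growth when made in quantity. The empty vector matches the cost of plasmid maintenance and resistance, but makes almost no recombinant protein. Every classification rests on that reference, so what shows that it grows normally when induced? Nothing in the plan does, because only the plasmid-free host is grown both with and without inducer.

What happens here was found experimentally with these vectors and could not be worked out from their design. Induction at inoculation can slow the empty-vector strain while sparing plasmid-free cells, for reasons that remain unclear. An inhibitory protein may then match an already slowed control and be called neutral. Induction near OD600 0.5 tends to avoid this, although the evidence is thin and her host may differ.

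She should grow each culture without inducer to 0.5, then split it between 0.2 µg/mL anhydrotetracycline and solvent. The two empty-vector curves must overlap before she interprets the rest, and otherwise she should lower the dose. Constructs that lose more doublings on induction than the empty vector does are slowing growth. The others, given a clear band, have no detectable cost in that short window.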